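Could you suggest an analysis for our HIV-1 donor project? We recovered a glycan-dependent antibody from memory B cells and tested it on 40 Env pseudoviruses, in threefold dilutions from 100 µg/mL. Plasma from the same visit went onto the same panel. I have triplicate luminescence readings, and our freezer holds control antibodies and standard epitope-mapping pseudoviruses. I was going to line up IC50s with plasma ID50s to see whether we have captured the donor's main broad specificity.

Your plan works if the antibody curves approach complete inhibition. Check that first, because some antibodies leave most of a virus population infectious even at saturation. Such curves have no IC50, and you could end up hunting for a second specificity when you already hold the right one.

Begin by fitting each titration to y = T/[1 + (m/c)^h]. Here y is percent inhibition, c is concentration, m is the midpoint, h is the slope and T is the plateau. Do not fix T at 100. If several curves settle around or beneath 50%, analyze all 40 viruses at IC20. This choice matters more than anything that follows.

Obtain the concentration for 20% absolute inhibition from IC20 = m × [20/(T − 20)]^(1/h). A sensitive virus needs T greater than 20, with dose-dependent inhibition reproducibly reaching 20% by 100 µg/mL.

Before looking at the plasma, thaw your controls and run them over the same panel and dilutions. You want no IC20s from an irrelevant antibody and no sudden breadth from weak neutralizers. If they cross through noise, lift the threshold clear of their scatter. The 20% figure has little evidence behind it, so let your controls judge it, and never choose it for agreement with plasma.

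Now mark plasma ID50 above 100 as positive and tabulate the overlap. Correlate IC20 with ID50 by Spearman's method, assigning all resistant viruses the least potent rank. A shared specificity should give a strongly negative value, since sensitive viruses need less antibody and are blocked by more dilute plasma.

Use your mapping pseudoviruses for independent confirmation: those that resist the antibody should also lose sensitivity to plasma.

Finally, publish every virus's maximum inhibition alongside IC20, IC50 and IC80 breadth. Low IC50 coverage does not overturn a match. However, plateaus below 50% mean something else delivers the plasma ID50, likely stronger clonal relatives, and IC20 coverage is no basis for claiming protection.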